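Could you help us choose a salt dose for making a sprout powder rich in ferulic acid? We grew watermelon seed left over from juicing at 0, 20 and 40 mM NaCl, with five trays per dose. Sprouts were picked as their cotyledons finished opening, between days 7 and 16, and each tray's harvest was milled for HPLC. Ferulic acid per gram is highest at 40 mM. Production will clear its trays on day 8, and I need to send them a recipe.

Most people would simply take the dose with the highest reading. But your powder includes slow sprouts that production will never collect. Sprouts reaching the same stage a week apart can differ in phenolics more than salt treatments do, and can respond differently to salt. Your best dose may just have produced more slow sprouts.

Rerun the doses with two harvest windows, one closing on day 8 and one on day 16. Pick daily at full cotyledon expansion, and count, freeze-dry, weigh and assay each tray's two cohorts separately. Sow enough for about 0.1 g of dry tissue from the smaller one.

Fit dose, cohort and their interaction, with tray as a random effect. Then choose the recipe from the early cohort alone, considering both its concentration and its yield, which is concentration times dry mass. If the benefit appears only in late sprouts, production would need a longer cycle to capture it.

Evidence for these differences is limited to melon, so let the rerun show how large they are in watermelon.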